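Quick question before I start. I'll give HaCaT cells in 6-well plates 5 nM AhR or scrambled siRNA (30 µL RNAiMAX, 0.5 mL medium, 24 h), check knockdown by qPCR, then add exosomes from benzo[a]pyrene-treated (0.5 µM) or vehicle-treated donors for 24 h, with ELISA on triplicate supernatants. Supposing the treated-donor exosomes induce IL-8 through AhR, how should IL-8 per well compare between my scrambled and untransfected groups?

IL-8 per well depends on how many cells remain, how much each secretes, and the collection volume. Scrambled siRNA leaves AhR intact, so it would match untransfected cells provided that transfection left the monolayer unharmed.

The difficulty lies in the lipid dose. A 6-well transfection normally uses roughly 5 to 7.5 µL RNAiMAX in 2 to 2.5 mL, or about 0.3% by volume. Here, 30 µL in 0.5 mL is about 6%, roughly twenty times the concentration and four to six times the amount per cell. With only 2.5 pmol siRNA to complex, most of the cationic lipid is free to interact with membranes for 24 hours. The medium is also only about 0.5 mm deep, so the centre of the well may dry. Substantial injury and detachment are likely at this exposure.

Detached cells, along with any IL-8 released early, are then discarded at the medium change. The exosomes reach a thinner, damaged monolayer, and the ELISA counts only what those survivors secrete. Lipid stress can raise IL-8 per cell independently of AhR, which could offset modest losses, but is unlikely to preserve a normal response after heavy loss. The qPCR would not reveal the problem, because AhR is normalised to a reference transcript from the same survivors and can show convincing knockdown in a depleted well.

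As written, scrambled wells will most likely give less exosome-induced IL-8 per well than untransfected wells, despite intact AhR, possibly over a raised per-cell baseline. Low IL-8 after AhR siRNA could therefore partly reflect toxicity. The transfection should be reduced to about 5 µL RNAiMAX in 2 to 2.5 mL, keeping 5 nM siRNA, with a lipid-only control and viable cell counts at harvest. Once viability matches, scrambled and untransfected wells should show similar induction over vehicle-donor exosomes, and only AhR siRNA should blunt it.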